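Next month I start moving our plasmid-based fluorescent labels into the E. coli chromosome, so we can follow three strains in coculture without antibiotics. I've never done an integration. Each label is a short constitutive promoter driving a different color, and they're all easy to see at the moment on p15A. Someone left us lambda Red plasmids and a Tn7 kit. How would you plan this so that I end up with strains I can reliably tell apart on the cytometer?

I'd use Tn7 to put each label in the same site, attTn7 downstream of glmS. Insertion there is efficient, has a fixed orientation and is generally harmless. Your main risk is brightness, because going from p15A to a single copy costs roughly tenfold in signal. Integrate your dimmest label first and check it on the cytometer before building the rest.

Unless you have plenty of signal to spare, use a strong promoter such as J23119 or J23100, a good ribosome binding site and flanking terminators. Carry over the DNA just upstream of each working promoter, including any cloning scar. RNA polymerase contacts that region, so a new junction can change a short promoter's strength, sometimes tenfold on plasmids. The size of the effect in the chromosome is less certain, so measure each finished strain.

Choose colors to suit your lasers: sfGFP or mNeonGreen for 488 nm, mScarlet-I for 561 nm and mTagBFP2 for 405 nm. Avoid pairing GFP with YFP. Red is poorly excited at 488 nm and blue competes with autofluorescence, so if one color fails, make the third strain green plus red, provided doublets are rare.

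Check which kit you have. With a pGRG25-type vector, clone between the Tn7 ends, transform at 30 °C, grow overnight without antibiotic in about 0.1% arabinose, then streak at 42 °C to lose the plasmid. Suicide vector kits instead need a pir strain for cloning, a transposase helper and selection for the insert. Either way, check both junctions by PCR in about eight colonies, sequence the cassette, confirm plasmid loss and freeze two or three clones. Keep lambda Red as the fallback if the site is occupied or you need a second copy, using 50 bp homology arms and a removable marker.

On the cytometer, run unlabeled cells, each strain alone and known mixtures, in both exponential and stationary phase. Trigger on side scatter and dilute until the double-positive fraction stops falling. Aim for at least 99% of each pure strain in its own gate. If red is dim, 30 to 60 minutes in aerated PBS helps it mature. Finally, compete each labeled strain against its parent, and swap colors in a key experiment so that label cost cannot masquerade as biology.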